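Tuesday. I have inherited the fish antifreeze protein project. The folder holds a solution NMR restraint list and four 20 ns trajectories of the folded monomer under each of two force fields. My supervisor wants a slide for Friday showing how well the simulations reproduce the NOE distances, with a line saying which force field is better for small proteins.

A quick run-by-run score would inflate violations wherever runs explore different conformations, since the experiment averages over them. I'll merge all four runs, compute R = ⟨r^−p⟩^(−1/p) across frames with p = 3 and 6, and average max(0, R − bound) over every restraint. If big violations crowd onto one residue, I'll check its assignment and apply any justified fix to both force fields.

Friday's slide can only describe this protein. Another might reverse the order, so ranking needs dozens, several metrics, and a mixed-effects model treating protein as random.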